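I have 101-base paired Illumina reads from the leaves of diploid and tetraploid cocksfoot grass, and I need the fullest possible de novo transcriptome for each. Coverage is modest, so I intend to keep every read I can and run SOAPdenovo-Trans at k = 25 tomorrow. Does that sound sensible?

Saving every read could cost you half your BUSCO recovery with that assembler and k-mer. Minimal trimming pays off, slightly, with Trinity or Trans-ABySS. For SOAPdenovo-Trans, run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, and accept losing up to about a quarter of the reads. The threshold is not a proven optimum, so check it against a lightly trimmed assembly. Also try the strictly filtered reads at k = 21 or with multiple k-mers, which can rival or beat Trinity, and compare their BUSCO scores with a Trinity run.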